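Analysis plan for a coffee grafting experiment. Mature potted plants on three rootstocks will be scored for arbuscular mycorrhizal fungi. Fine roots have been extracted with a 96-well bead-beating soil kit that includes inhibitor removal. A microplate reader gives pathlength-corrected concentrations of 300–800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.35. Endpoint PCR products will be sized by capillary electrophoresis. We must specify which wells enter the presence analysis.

All wells will proceed to PCR, and amplification will determine whether they are usable. A plate reader, like any spectrophotometer, measures root phenolics along with DNA. Compounds that absorb ultraviolet light need not inhibit polymerase once diluted, so a ratio cutoff could exclude a whole plate of working extracts.

Each well will be diluted by its reading divided by 20, giving 15–40-fold dilutions. The readings probably overstate the DNA, but a short, multicopy target needs little template. We will use 2 µL per 25 µL reaction with AMV4.5NF and AMDGR, starting with a few wells from each rootstock to check that this kit performs as expected.

A distinct peak near 300 bp will count as positive when the no-template control lacks it. Much smaller peaks will be treated as probable primer dimers. Failed wells will be repeated with more template, less template and a spike of amplifiable DNA before any re-extraction.

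We will confirm representative products by sequencing. Peak height will not be interpreted as fungal abundance.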